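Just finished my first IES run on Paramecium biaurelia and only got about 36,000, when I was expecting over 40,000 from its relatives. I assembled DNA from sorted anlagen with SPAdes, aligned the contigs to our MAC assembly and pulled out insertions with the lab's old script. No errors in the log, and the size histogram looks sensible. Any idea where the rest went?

My best bet is that they were lost in assembly. Anlagen DNA can contain both excised and unexcised copies of a locus, and SPAdes tends to keep the better-covered version. That drops IESs without an error, especially if you didn't silence PGM.

To check, map the raw reads to the MAC assembly and look for insertions or clusters of soft clips at TAs where you have no call. The MIRAA module in ParTIES finds such breakpoints. Then inspect about twenty:

- If the reads show an IES but the contig doesn't, assembly is responsible. Use ParTIES to filter out reads spanning excised junctions, reassemble and call with MICA.
- If the contig contains it, check the script's length, flank and TA filters. Aligners can shift a gap so that a real IES fails a strict TA test. They can also merge two IESs a few bases apart into one insertion, so test rejects as two TA-bounded deletions, though this is unlikely to explain most of your shortfall.
- If contigs end there and only a few reads support the IES, you need more germline coverage, ideally 30x or better. Sequence deeper, or use PGM-silenced anlagen if excised copies dominate.

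If few new sites appear, check the MAC assembly's completeness, since missing regions take their IESs with them. Compare IESs per megabase with the relatives too. With a complete reference and a count that plateaus as you use 50%, 75% and 100% of the reads, 36,000 may be close to right for your strain.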